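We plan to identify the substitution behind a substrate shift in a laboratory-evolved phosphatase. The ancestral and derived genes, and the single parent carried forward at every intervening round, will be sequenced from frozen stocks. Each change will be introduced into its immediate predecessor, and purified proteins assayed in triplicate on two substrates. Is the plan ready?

Every assay here trusts one list of changes, and tests sharing an unverified premise can be wrong together. Several physical tests can likewise approve a milled drug powder without establishing that the drug survived.

In ancestral reconstruction, the doubtful premise is timing. Sparse descendants can make later parallel gains appear to be one early substitution, which reproduces the shift without having caused it. That error requires ancestors inferred from their descendants. Here the actual ancestors are in the freezer, so each change's timing is observed.

Proceed as planned. Compare each mutant with its predecessor on both substrates, and credit the substitution that produces the shift in the round where it appeared.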